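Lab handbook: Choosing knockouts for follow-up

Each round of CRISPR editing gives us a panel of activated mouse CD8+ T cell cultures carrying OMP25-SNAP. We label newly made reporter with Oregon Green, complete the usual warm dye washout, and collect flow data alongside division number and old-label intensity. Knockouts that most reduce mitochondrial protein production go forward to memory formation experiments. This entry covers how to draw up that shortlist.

1. Repeat the labeling, wash cold and acquire immediately. Autophagy removes signal during warm washout, so knockouts with fast turnover can resemble synthesis defects.
2. Require signal in unedited reporter cells clearly above tag-negative and freshly blocked controls, because free dye may remain.
3. Rank on initial median fluorescence minus tag-negative background, within matched division and old-label gates. This best approximates synthesis.
4. Chase aliquots at 37°C with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. Exclude hits that dim only later and improve with bafilomycin, since that indicates clearance.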